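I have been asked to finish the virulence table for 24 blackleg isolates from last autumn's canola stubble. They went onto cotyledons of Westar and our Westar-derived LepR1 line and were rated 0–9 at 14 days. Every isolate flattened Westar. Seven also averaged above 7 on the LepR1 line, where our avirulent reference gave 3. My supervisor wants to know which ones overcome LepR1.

I cannot call those seven yet. A Westar background can weaken LepR1 enough that avirulent isolates score 7 or 8. This affects some isolates and spares others, so our reference's 3 does not clear the line.

I will enter them as undetermined and retest on Topas carrying LepR1, alongside plain Topas, several avirulent references and a virulent one. Provided the controls behave and plain Topas exceeds 8 at 14 days, roughly 2–5 will mean avirulent, and disease approaching that on Topas will mean virulent. The evidence behind these ranges is limited, so my controls will set the cutoff.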